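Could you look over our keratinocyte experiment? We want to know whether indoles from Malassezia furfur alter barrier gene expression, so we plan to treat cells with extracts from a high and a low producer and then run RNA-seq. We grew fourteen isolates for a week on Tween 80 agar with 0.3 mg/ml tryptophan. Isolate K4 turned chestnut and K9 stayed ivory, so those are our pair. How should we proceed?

Going straight to RNA-seq could give you a comparison between two good producers, and you might read their similar effects as evidence that indoles do nothing. Tween 80 agar can hide a strain's capacity at your dose. Pigment is favoured when tryptophan provides the nitrogen, a separate carbon source is present, and sulfate or sulfide is available. Establish K9's status first.

1. Regrow all fourteen on mDixon without peptone. One litre takes 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. Leave out ammonium too.

2. Supply L-tryptophan at 0, 0.1, 0.25 and 0.5 mg/ml and incubate at 30 °C. Photograph on days 4 and 8, using uninoculated plates for background. Compare both colonies and agar with each isolate's zero dose, and rank where colour is still rising.

3. Move pale candidates to a second base for about ten days. One litre takes 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Browning on either base disqualifies a low control.

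4. Follow the shortlist in broth for a week. Calculate (cell-free supernatant OD400 minus blank OD400) divided by culture OD600, so that sparse growth does not pass for low output.

5. Test extracts made with and without tryptophan by LC-MS or an aryl hydrocarbon receptor reporter. Use the medium that will supply your keratinocyte treatments, because even pale cultures can contain active indoles.

Commit to RNA-seq once your low isolate grows as well as its partner, remains pale on both bases and has low activity. The evidence on these media is limited and does not tell us how often isolates are mislabelled, so K9 may yet pass.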